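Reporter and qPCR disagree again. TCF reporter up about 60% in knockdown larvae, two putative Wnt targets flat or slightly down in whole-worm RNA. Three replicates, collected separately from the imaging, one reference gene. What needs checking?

Check first whether the two assays sample the same cells. A 60% rise in a few cells can disappear in whole-worm RNA, and your putative targets may not respond to Wnt there.

Next, split one synchronized population between imaging and qPCR, matching by developmental landmarks because knockdown can delay growth. Measure the knockdown itself, add two reference genes such as cdc-42 and pmp-3, and include a pry-1 mutant to see whether your targets can rise.

If they still disagree, test a reporter with mutated TCF sites and use smFISH for the targets in the cells that brighten. Also consider what you knocked down: in the L4 somatic gonad, POPTOP can rise with nuclear POP-1, which represses many native targets. This may not hold in your cells, so see which way lit-1 RNAi moves your reporter, and check POP-1 localization and a cell fate before calling the gene a Wnt inhibitor.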